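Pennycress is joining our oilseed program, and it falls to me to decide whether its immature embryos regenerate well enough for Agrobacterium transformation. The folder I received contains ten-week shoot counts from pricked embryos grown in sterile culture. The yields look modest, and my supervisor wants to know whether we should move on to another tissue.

These counts arise from wounded tissue that never underwent inoculation, so they need not be its best performance. In immature camelina embryos, inoculation can roughly double shoots after pricking while doing nothing alone. That evidence is slim, and pennycress might lose shoots instead, so I cannot borrow the multiplier. I will compare untreated, pricked, inoculated, and pricked-plus-inoculated embryos, alongside a pricked mock inoculation, using three dishes of 20 each without selection. My decision will rest on shoots per starting embryo when pricking and real inoculation are combined.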